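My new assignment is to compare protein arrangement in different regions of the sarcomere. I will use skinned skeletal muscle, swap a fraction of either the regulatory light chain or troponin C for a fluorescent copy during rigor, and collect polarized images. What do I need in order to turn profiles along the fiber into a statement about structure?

Partial exchange in rigor produces uneven brightness, with light chain strongest near the thick filament's center and troponin C strongest in the I-band. If I assume even labeling, I could mistake uptake for structure. That pattern holds for glycerinated rabbit psoas in ATP-free EDTA solution, at about 2.6 µm and 30% replacement. Labs don't all agree, so I'll check my preparation.

I need the sarcomere length at exchange and a measured point spread function (PSF). I'll compare total intensity with an evenly labeled model blurred by that PSF, and give each zone its own density, ρ, only if they disagree.

My four parallel and perpendicular excitation–emission readings will yield P2 = (3⟨cos²θ⟩ − 1)/2, θ being the probe's tilt from the filament axis. It covers only labeled molecules, but uneven uptake barely affects it. I'll fit the convolution model, observed P2 = [PSF ⊗ (ρ·P2)] / [PSF ⊗ ρ], with nonspecific binding adjustable from an initial 10%. I'll report as structure the P2 differences that hold under either density model.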